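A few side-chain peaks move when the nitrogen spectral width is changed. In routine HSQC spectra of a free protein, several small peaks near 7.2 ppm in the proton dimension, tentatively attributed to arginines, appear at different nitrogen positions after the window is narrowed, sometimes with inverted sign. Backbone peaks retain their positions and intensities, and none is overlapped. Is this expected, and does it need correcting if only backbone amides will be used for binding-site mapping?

Yes, this is expected, and it needs no correction for backbone mapping. Arginine side-chain epsilon nitrogens resonate near 85 ppm, outside the usual amide window, so they are aliased into the spectrum at positions that depend on the spectral width. With the common half-dwell initial delay, peaks aliased an odd number of times appear inverted.

Leave them out of the peak list and keep the same nitrogen width and carrier throughout the titration. Just watch for a shifting backbone peak running into one, since opposite signs can cancel.

To confirm the attribution, subtract the spectral width in ppm from each apparent position, twice if necessary. Both spectra should give the same value near 85 ppm.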